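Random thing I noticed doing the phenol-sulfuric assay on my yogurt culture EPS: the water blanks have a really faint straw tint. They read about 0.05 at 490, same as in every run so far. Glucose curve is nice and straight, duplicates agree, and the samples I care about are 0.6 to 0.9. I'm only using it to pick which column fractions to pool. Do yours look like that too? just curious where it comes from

Yes, a faint straw tint is normal for phenol-sulfuric blanks, and a steady 0.05 is nothing to worry about.

The colour most likely comes from small amounts of phenol oxidation and side products formed when the concentrated acid heats the mixture. Traces of carbohydrate, such as paper lint or dust in the tubes, can add a little too.

With a straight curve, agreeing duplicates and samples reading at least twelve times the blank, it won't affect which fractions you pick. Subtract the blank as usual and go ahead and pool.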